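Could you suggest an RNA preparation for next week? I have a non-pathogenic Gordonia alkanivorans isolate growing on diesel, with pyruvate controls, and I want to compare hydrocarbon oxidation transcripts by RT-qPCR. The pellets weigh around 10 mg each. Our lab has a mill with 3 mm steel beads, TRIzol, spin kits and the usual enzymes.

Use your lysozyme and a silica spin kit. Drain each pellet, mix it into 100 µL of 40 mg/mL lysozyme with no detergent, and hold it at 37 °C for sixty minutes. That concentration is deliberate, and it reliably opens even these waxy cells. Then add the kit's lysis buffer and continue as directed. Skip the mill, which mostly yields degraded RNA or none, and skip TRIzol, which performs badly after lysozyme. The recipe hasn't been compared across kits, so look for clean 23S and 16S bands from a spare pellet first.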